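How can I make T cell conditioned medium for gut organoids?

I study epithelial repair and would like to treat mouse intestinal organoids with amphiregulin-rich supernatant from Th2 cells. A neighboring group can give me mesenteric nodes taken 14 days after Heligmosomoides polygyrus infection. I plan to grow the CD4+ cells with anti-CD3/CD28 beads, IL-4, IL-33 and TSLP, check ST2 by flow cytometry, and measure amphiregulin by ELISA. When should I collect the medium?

Collect on day five, but leave out the beads. Your cells met their antigen in the mouse. Stimulating the T cell receptor again favors Th2 cells with little ST2 or amphiregulin, and IL-33 only partly offsets this. You would get fewer of the ST2+ cells you want, both per well and as a share of the culture.

Put 0.6 million total CD4+ cells in 1.2 mL per uncoated well of a 12-well plate. Use RPMI 1640 with 10% FBS, 2 mM glutamine and 100 U/mL penicillin/streptomycin. Add human IL-2 (100 U/mL) and mouse IL-33 (25 ng/mL) at seeding. You need neither IL-4 nor anti-IFN-γ. Your TSLP will improve yield only if you pair it with IL-25, each at 25 ng/mL, and less is known about cells grown that way.

Include an IL-2-only supernatant in the ELISA. Those cells can stain for amphiregulin after PMA/ionomycin yet secrete essentially none in culture. Finally, give some organoids cell-free medium containing the same cytokines, so that you can recognize carryover effects.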